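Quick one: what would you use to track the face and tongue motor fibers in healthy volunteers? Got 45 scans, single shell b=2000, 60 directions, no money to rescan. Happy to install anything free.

I'd use MRtrix3, with constrained spherical deconvolution and probabilistic iFOD2 tracking. Your data suit it well, and it can follow these lateral fibers through the callosal and superior longitudinal crossings that defeat tensor tracking.

After denoising and motion and distortion correction, run dwi2response dhollander and dwi2fod msmt_csd with just white matter and CSF, which works on a single shell. Seed from the white matter beneath the ventral precentral gyrus, below the hand knob. The Brainnetome atlas has head/face and tongue/larynx regions you can register for this. Require passage through the internal capsule, including the genu and posterior limb, and the cerebral peduncle on the same side, and exclude the callosum and cerebellum.

Start with a 45 degree angle, a cutoff of 0.1 and 5,000 accepted streamlines per region, lowering the cutoff toward 0.05 if the bundle is sparse. Tune on three people, then fix the settings for all 45. Tracking the hand area too gives a handy check, as face and tongue fibers should generally lie anterior to it in the capsule.

If the crossings remain troublesome, try single-shell three-tissue CSD in MRtrix3Tissue. FSL's bedpostx and probtrackx2 are also reasonable if you already know them. Whichever you choose, stop at the upper pons, since the crossings to the cranial nerve nuclei aren't reliably resolved, and combine face and tongue if they overlap heavily.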